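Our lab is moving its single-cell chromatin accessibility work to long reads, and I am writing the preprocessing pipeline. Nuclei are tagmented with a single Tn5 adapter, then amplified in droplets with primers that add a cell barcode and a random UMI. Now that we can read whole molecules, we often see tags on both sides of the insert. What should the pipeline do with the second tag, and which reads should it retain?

Design the pipeline around the second tag usually being a copy of the first. Independent priming would make equal UMIs vanishingly rare, but a strand with complementary adapters can apparently loop back and copy its own tag. Expect something like four matches in five dual-tag reads. That figure rests on one platform, so have the pipeline report yours.

1. Put both tags in the same orientation and reconcile the cell barcodes, setting aside unresolved conflicts as possible chimeras.
2. Calculate the edit distance between the UMIs, and repeat after shuffling UMIs within cells. Choose a threshold that includes the peak at zero and its error shoulder but few shuffled pairs.
3. Use the two UMIs for mutual error correction only when they pass that threshold.
4. Retain reads with matching UMIs, differing UMIs or just one tag. A filter against matches would waste around half the usable library.
5. Remove duplicates by cell and insertion coordinates, since further priming may add UMIs to the same fragment.

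Finally, verify that matched reads have diverse UMIs and inserts that align only once.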